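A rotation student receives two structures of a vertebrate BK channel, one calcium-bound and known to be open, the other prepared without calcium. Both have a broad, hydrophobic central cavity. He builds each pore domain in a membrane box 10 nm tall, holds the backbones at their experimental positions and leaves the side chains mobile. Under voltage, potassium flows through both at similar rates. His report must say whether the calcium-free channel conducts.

**Do the similar currents answer his question?**

They do not, because a restrained closed pore can look fully open. Drying can require the inner helices to approach one another and turn hydrophobic residues inward, which mobile side chains alone cannot accomplish.

**What should he run for each structure?**

After minimization and about 50 ns of restrained filling, he should release all protein position restraints for at least 200 ns at zero voltage. Cavity water, cross-pore Cα distances, side-chain orientations and hinge hydrogen bonds must level off. Five to ten unrestrained replicas of about 1 µs follow, in 1 M KCl at 300 mV, so E = V/Lz = 0.03 V/nm. From I = Ne/t, each net crossing per microsecond contributes 0.16 pA.

**What would justify the verdict "non-conducting"?**

Hydration and current must both lie well below those of the calcium-bound control, though the cavity need not empty. Narrowing should be slight, repeatable and confined to the calcium-free pore, with an intact tetramer and no lipid inside. The verdict describes the relaxed model and does not establish the physiological closed state.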